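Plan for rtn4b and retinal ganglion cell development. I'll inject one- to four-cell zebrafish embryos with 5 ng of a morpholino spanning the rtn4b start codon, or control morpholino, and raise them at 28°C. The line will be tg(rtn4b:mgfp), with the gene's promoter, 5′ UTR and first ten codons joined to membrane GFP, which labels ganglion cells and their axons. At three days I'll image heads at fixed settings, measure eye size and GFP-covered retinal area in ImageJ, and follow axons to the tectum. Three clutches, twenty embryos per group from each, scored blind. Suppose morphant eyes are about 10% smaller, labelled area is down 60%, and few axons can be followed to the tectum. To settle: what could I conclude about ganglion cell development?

If I imagine this result proving wrong despite clean controls, the step I return to is equating green signal with ganglion cells. My morpholino spans the rtn4b start codon, and my reporter carries the same 5′ UTR and first ten codons. A typical 25-base morpholino therefore has its whole target in the GFP transcript and should block its translation too. The control morpholino binds neither transcript, so it cannot reveal this.

Could that account for a 60% loss? Easily, since morpholinos generally remain active at three days. At fixed settings, dim cells would drop below threshold and thin axons would vanish first. This is the expected outcome even if the neurons are normal.

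The smaller eyes are independent of GFP, but I could get a 10% reduction from mild delay or morpholino toxicity.

So I could conclude that the morpholino probably suppresses its target sequence, but nothing yet about ganglion cell number or axon growth. I would repeat with an independent label, such as zn-5 staining or an isl2b reporter, and trace the projection with DiI. If a defect persisted in stage-matched embryos, I would confirm it with a mutant or rescue by morpholino-resistant mRNA.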